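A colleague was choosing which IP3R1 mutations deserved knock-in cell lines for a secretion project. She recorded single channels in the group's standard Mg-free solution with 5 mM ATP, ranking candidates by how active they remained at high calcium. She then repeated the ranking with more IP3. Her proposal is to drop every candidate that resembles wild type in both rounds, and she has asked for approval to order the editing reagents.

Hold the order, because this ranking could discard the mutants she wants. That much free ATP saturates the receptor and can wholly mask weakened Ca2+ inhibition. Raising IP3 leaves the mask in place. She should rank again against wild type at 100 µM Na-ATP, near its EC50, with 1 µM IP3 and no Mg2+. Inhibition will come later, so she needs buffered, verified free Ca2+ reaching 30, 100 and 300 µM. The existing records become her second condition. Not every site need behave this way, and comparing the two rankings will show which do.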